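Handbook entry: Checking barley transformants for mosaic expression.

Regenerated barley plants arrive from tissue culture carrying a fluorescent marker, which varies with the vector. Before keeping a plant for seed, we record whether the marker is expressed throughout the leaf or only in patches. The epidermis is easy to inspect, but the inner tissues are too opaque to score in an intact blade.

1. Identify the protein first. Brief fixation followed by ClearSee can erase fluorescence, making uniform expression look patchy. These starting conditions are qualitative and come from rice, so barley needs its own check.
2. For mClover3, razor-scrape the wet adaxial face two or three times and allow three hours of fixation, because both matter. Allow 1.5 hours for mTurquoise2, mKOκ or tdTomato. View mNeonGreen in live scraped tissue, since scraping and even overnight fixation fail to protect it adequately.
3. Immerse 5 mm segments in freshly prepared 4% formaldehyde containing 0.1% Silwet L-77, under vacuum at room temperature throughout. To encourage infiltration, cycle the vacuum five times, then every 15 minutes. Sinking does not prove fixation.
4. Remove fixative with two one-minute PBS washes. Rock in ClearSee for four days to four weeks, renewing it every one to three days.
5. Before scoring transformants, compare live scraped, freshly fixed and cleared pieces from a known positive leaf at equal settings and depth. Include wild type for background, remembering that it cannot reveal loss. If shallow cells fade, revisit scraping and fixation.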